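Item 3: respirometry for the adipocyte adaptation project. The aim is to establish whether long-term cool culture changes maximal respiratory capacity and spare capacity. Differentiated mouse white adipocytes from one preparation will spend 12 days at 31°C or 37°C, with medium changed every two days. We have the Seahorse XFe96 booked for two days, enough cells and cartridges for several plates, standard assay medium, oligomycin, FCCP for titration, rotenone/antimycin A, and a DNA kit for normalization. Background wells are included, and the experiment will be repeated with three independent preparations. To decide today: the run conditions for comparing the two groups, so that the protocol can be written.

Consider an adipocyte that has spent twelve days at 31°C. On assay morning it is washed, left for about an hour in the non-CO2 incubator, and then measured for well over another hour. Under the default protocol, all of that happens at 37°C. Its enzymes speed up within minutes and its ATP demand shifts, so you measure a cool-adapted cell undergoing warming against a control that has stayed at home.

Running each group at its own culture temperature creates a different problem. The cool cells could respire more slowly simply because they are cooler, concealing any extra machinery they have built. Spare capacity is especially vulnerable, because it is the difference between maximal and basal rates, which need not respond equally to temperature.

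A common 37°C run does give a valid comparison at that temperature, and a few hours is unlikely to erase twelve days of mitochondrial remodeling. It cannot tell you, however, whether the difference also holds at the temperature the cells adapted to. Measuring both groups at both temperatures separates culture history from the immediate thermal effect, and you have the cells, cartridges and days for it.

The groups must grow on separate plates, since they occupy different incubators, so that means four plates per preparation. Three independent preparations help keep a plate peculiarity from passing as adaptation. DNA normalization handles differences in cell number, and background wells handle cell-free drift, so neither needs changing.

Write the protocol with both groups assayed at 31°C on one day and 37°C on the other, staggering the starts so each gets twelve days and varying run order across preparations. Keep medium, cartridge calibration and an equal preincubation at the assay temperature. Titrate FCCP within each of the four conditions and use each peak, since one dose may understate a maximum. Confirm beforehand that the instrument holds 31°C, and if it drifts upward, cool the room until it does. Then compare maximal and spare capacity between culture groups within each assay temperature.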